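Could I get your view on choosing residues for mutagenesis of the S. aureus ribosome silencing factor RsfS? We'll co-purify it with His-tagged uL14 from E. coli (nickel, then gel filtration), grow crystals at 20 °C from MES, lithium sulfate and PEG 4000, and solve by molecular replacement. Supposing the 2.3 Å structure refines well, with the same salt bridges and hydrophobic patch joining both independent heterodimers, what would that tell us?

My first thought is whether the pair could meet differently in a crystal than on the ribosome. That would need uL14 to refold, or packing to displace the real contact. But uL14 is a compact domain whose RsfS-binding face is exposed on the 50S, and a complex that survives nickel and gel filtration existed before any lattice did. Two independent copies have different packing environments, so matching contacts are very unlikely to be accidental. At 2.3 Å, the side chains should be well placed too.

You would have the binding interface and a sound mutagenesis list. Start with charge reversals at the shared salt bridges and alanine or aspartate substitutions in the hydrophobic patch.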